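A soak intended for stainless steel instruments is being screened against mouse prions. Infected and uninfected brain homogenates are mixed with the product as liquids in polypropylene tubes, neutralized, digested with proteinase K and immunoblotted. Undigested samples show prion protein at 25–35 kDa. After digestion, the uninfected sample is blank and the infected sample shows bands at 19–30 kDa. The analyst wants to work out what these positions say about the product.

Band position follows from where the enzyme can cut. It destroys normal prion protein but removes only the exposed N-terminal portion of the disease-associated form, so surviving mass equals starting mass minus about 6–8 kDa. Protein dried onto steel and digested there can escape this trimming, and must then be judged against uninfected carriers without requiring a shift. Here the protein stayed in liquid in plastic tubes, so the subtraction applies as usual. It predicts approximately the bands observed, and the blank control confirms digestion. Report that resistant prion protein survived the soak.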